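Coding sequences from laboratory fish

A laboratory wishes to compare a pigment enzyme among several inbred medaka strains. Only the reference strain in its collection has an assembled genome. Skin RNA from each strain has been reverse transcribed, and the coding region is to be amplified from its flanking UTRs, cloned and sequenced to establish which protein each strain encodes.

Amplify every strain with two non-overlapping 5′ UTR primers, one near the start codon and one farther upstream, in separate reactions sharing a reverse primer. Sequence about twelve clones from each and compare the tallies. Even inbred animals can express duplicated first exons, whose different UTRs may amplify so unequally that the primer decides the majority. Repeating the PCR repeats this bias. If the primers disagree, or an alternative other than a splice variant recurs, sequence the genomic locus and upstream region, assign each transcript to its source, and report all confirmed forms.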